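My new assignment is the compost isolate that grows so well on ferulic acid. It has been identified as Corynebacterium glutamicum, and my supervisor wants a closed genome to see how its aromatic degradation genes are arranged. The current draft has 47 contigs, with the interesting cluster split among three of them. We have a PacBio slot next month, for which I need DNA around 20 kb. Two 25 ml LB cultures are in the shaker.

Grinding would get me DNA, but probably at 2–8 kb, and detergent by itself may get me nothing. I want Zymolyase in there. It feels odd with no yeast glucan to digest, but the bottle holds protease as well as glucanase, and that might be what breaches this envelope.

I'll pellet both cultures for 5 minutes at 4,000 × g. Each gets 2 ml of the three detergents (SDS, Triton X-100 and Tween-80, all at 2%) with 5 mM DTT, 250 mM NaCl, 2 mM EDTA and RNase A at 1 mg/ml. Only one gets the 30 units of Zymolyase 100T. Support for the recipe is slim, so the other will tell me whether the enzemy matters for my isolate.

I mustn't skip the half hour at 50°C, which is intended to get the protease working. Three hours at 37°C follow, and I'll watch for the liquid turning syrupy.

Then I'll clean up with phenol:chloroform:isoamyl alcohol and isopropanol, using wide-bore tips and no vortex. I'll submit once a gel shows roughly 20 kb and the fluorometer shows enough material.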